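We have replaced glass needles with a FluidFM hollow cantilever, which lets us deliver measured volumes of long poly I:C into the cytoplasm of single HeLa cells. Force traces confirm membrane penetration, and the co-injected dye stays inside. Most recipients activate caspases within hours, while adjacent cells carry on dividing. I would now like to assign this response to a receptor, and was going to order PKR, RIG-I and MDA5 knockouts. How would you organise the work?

Put TRIF on your order, both alone and combined with PKR deletion. Your force traces establish where the RNA was delivered, but neither they nor the dividing neighbours exclude sensing in the recipient's endosomes. In HeLa, endosomal signalling hardly kills until PKR shuts down translation and short-lived cFLIP stops restraining caspase 8. Your panel would find PKR and overlook its partner.

1. Deliver equal volumes into parental cells and PKR, TRIF, PKR/TRIF and MAVS knockouts. Score each cell repeatedly between 3 and 24 hours, since a final count can conceal slower death. Expect incomplete protection from TRIF loss and essentially complete protection from the double deletion.

2. Pretreat parental cells for six hours with 20 µM chloroquine, and another dish with 20 mM ammonium chloride, then inject. Stain G3BP1 and TIAR. Protection with stress granules intact points to a need for acidification while PKR remains active.

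3. Rebuild the response without the cantilever. Express gyrase B–PKR in PKR knockout cells and give 10 nM coumermycin, 5 µg/ml poly I:C in the medium, both, or neither. Include a kinase-dead fusion. External RNA should produce nuclear IRF-3, no granules and little death. Expect PKR alone to kill roughly half, and raise the coumermycin dose to verify a plateau.

4. Multiply the two single-treatment surviving fractions. Combined survival below that product suggests synergy, which should be lost when TRIF is deleted.

5. Blot both cFLIP isoforms and cleaved caspase 8. Cycloheximide or cFLIP knockdown should make external poly I:C lethal, and extra cFLIP should partly rescue the combination.

The drugs are nonspecific and TRIF is only an adaptor, so delete TLR3 before naming it. The route from cytoplasm to endosome is unestablished. For now, write that cytoplasmic delivery induced apoptosis and leave the sensing site open.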